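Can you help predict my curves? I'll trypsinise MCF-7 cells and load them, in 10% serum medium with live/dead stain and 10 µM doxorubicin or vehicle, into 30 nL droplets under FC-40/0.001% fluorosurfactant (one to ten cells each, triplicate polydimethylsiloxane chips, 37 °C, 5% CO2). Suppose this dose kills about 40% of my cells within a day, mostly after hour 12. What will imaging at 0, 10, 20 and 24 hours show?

Your cells will be without attachment for a day, so I would first ask whether that alone kills them. MCF-7 cells generally tolerate this period in serum, often clustering, and even ten cells in 30 nL is only about 330,000 per mL, an ordinary culture density. Background death would need to reach tens of percent to obscure your effect, which is unlikely with humidified chips. Your vehicle droplets would reveal it anyway.

If the answer came out wrong despite healthy controls, the cause would have to be specific to the drug droplets. One candidate is loss of doxorubicin. Each droplet holds 300 fmol, so uptake of roughly a few femtomoles per cell removes only a modest share. Doxorubicin is mostly charged at this pH and poorly soluble in FC-40, which separates it from the PDMS, and there is very little surfactant to carry it away. Losing most of the dose seems unlikely.

The other candidate is doxorubicin's own red nuclear fluorescence, which vehicle controls cannot reveal. To distort the curve, it would have to approach the brightness of your dead stain. DNA binding strongly quenches doxorubicin, and dead nuclei stained with ethidium homodimer or propidium are usually considerably brighter. I would expect a dim background that you can separate, provided you set the threshold using drug-treated cells without stain. Widespread red nuclei in intact cells at 10 hours would be the warning sign.

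I expect both curves to start at roughly 90–95% viability and remain close at 10 hours, with treated cells perhaps a few points lower. They should separate clearly by 20 hours, with treated viability around 60–70%, and reach about 50–60% at 24 hours, against roughly 85–90% for vehicle. Pool the cell counts within each chip, since individual droplets will change in large steps.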